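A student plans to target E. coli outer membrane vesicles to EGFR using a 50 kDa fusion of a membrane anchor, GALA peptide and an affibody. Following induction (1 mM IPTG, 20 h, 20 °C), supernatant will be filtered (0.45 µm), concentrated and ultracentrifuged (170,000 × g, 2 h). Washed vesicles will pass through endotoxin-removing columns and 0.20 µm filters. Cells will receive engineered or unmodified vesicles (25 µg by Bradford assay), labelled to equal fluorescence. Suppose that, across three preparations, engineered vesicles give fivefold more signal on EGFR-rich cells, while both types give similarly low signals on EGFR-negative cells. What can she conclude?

The result indicates that the fusion directs vesicles to EGFR-rich cells. Protein dose and fluorescence are matched, the advantage recurs across three preparations, and it disappears on cells lacking the receptor.

Inserting a fusion protein could alter vesicle size or shape, and with it settling, nonspecific sticking or endocytosis. To explain this result, however, a physical change would have to raise the signal fivefold on EGFR-rich cells while leaving it unchanged on EGFR-negative cells. Vesicles that were simply stickier or easier to engulf should gain signal on both, and these do not. Both types also pass through the same purification and 0.20 µm filtration, which limits differences due to large particles and aggregates. A physical mismatch is therefore an implausible explanation.

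She can conclude that the engineered vesicles associate selectively with EGFR-rich cells, at about five times the level of unmodified vesicles, counting bound and internalized material together. This is the pattern expected from affibody binding to EGFR, and her targeting works in these cultures.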